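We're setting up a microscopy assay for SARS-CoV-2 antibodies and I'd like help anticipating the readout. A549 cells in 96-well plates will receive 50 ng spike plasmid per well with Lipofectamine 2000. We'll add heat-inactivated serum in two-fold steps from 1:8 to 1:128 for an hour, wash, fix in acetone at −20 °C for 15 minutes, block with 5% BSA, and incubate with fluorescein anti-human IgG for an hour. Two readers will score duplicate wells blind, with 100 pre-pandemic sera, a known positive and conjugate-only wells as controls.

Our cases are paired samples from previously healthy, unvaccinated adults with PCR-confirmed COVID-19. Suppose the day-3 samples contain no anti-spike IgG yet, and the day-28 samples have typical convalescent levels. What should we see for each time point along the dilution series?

Because the serum goes on before fixation, it meets living cells, and antibodies will bind the spike displayed on their surface. Fixation then holds that IgG in place for the conjugate to detect. Only a fraction of the A549 cells will be transfected, so a true positive is a scattering of cells with green outlines or speckled surfaces among dark neighbours.

The thing to weigh is whether serum as concentrated as 1:8 could make a day-3 sample look positive through nonspecific sticking. To fool your readers, it would have to pick out the transfected cells. General stickiness affects expressing and non-expressing cells alike, fades quickly with dilution, and will also appear among your 100 pre-pandemic sera, which set the negative threshold. Antibodies to seasonal coronaviruses can recognize parts of spike, but you have specified that these early samples contain no anti-spike IgG. Any early IgM should be missed by an IgG-specific conjugate. Background is therefore unlikely to change the calls.

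On the bench, use acetone-resistant plates or about 80% acetone, since neat acetone clouds ordinary polystyrene.

Typical convalescent binding titres are in the hundreds or higher, depending on the assay, so your dilution range sits mostly below the expected endpoint. The first few steps may look equally bright because the available spike is close to saturated.

The day-3 samples should be negative from 1:8 through 1:128, resembling the pre-pandemic sera, with at most a faint, even haze at the lowest dilutions. The day-28 samples should show clear staining of the transfected cells, brightest at 1:8 to 1:32 and gradually weaker thereafter. Most should still be positive at 1:128 and be reported as having a titre of at least 128, while weaker responders may fade out a step or two earlier. Each such pair demonstrates IgG seroconversion.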